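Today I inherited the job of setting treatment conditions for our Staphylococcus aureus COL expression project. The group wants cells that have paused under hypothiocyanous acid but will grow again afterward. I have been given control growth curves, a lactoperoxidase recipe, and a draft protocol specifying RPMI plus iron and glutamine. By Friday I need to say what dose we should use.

COL is more sensitive to this oxidant in LB than in supplemented RPMI, although I would have guessed that broth protects it. Following the draft, I could reach 250 µM and see almost nothing.

So I will titrate in LB at an OD540 of 0.5, include buffer controls, and watch for four hours. Between 135 and 250 µM, I expect an hour or two of arrest and then recovery. The difference is unexplained and rests on one strain, so I will also give an RPMI flask the top dose from the same batch.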